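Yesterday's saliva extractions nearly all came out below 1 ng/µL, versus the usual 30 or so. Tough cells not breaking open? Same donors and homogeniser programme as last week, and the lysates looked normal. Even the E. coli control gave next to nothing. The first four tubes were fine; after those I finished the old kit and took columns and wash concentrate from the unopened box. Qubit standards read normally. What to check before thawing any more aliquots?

Check whether ethanol was added to the new wash concentrate. The failure began when you changed boxes, and wash buffer without ethanol strips DNA off the column. Poor lysis is very unlikely, since E. coli breaks easily and the first four tubes worked.

These are the possibilities, in order:

- The ethanol was omitted or the volume was wrong. Look at the tick box on the lid, and compare the liquid level with the volume expected after dilution. If it is definitely untouched concentrate, add the stated amount of 96 to 100% ethanol, scaled down for what you used. If in doubt, prepare a fresh bottle. Check both washes if there are two.
- The wrong liquid or bottle was used. Diluting with 70% ethanol, or mixing up similar buffers, can also lose DNA. Confirm the labels and remake the wash.
- The new columns are faulty or belong to a different kit. This is much less likely, but compare the labels and note the lot number.

Before touching the saliva, run the E. coli control, or a known amount of spare DNA in binding buffer, through a new column with correctly prepared wash. Running a second column with yesterday's wash, before you alter that bottle, will confirm the cause. Keep the flow-throughs, and measure one of the four good extracts alongside as a Qubit check.

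If only the fresh wash works, you can carry on. If both fail, try a borrowed column from another lot with the same buffers. Recovery then implicates the new columns, which the supplier should replace; continued failure means replacing the binding buffer and ethanol next.

Keep any leftover lysate or wash flow-through from yesterday. Lysate can go onto a fresh column, and DNA in separately saved washes may be recoverable by precipitation, although eluting the old columns again is unlikely to help. Once the control passes, extract one or two saliva aliquots before the rest, and date the bottle when the ethanol goes in.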